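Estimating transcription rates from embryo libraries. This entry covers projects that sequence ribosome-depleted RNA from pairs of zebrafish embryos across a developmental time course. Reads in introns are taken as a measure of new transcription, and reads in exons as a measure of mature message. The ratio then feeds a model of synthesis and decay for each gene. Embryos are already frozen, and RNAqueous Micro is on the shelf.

1. Extract with RNeasy Plus Micro instead. Genomic DNA contributes intronic reads that mimic new transcription. At this input, the gDNA Eliminator column removes nearly all DNA, while RNAqueous's DNase can leave residue that outlasts a second digest.
2. Pilot about five extractions with removal and five without, because the kit preference has thin support. Treat half of each eluate with heat-labile double-strand-specific DNase, which avoids cleanup losses.
3. Test 2 ng of each by qPCR without reverse transcription, including no-template controls. Target a reference gene amplifiable from genomic DNA and a multicopy repeat, since the gene alone misses traces.
4. Calculate the fraction remaining within each assay as approximately 2^(Cq untreated − Cq treated), to see what each treatment achieves.
5. Digest and retest if the gene amplifies. A weak repeat signal alone means traces, so digestion is optional.
6. Confirm an integrity score of at least 8, because degradation also distorts coverage.
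7. Repeat the pilot for larger inputs, which may saturate the column.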